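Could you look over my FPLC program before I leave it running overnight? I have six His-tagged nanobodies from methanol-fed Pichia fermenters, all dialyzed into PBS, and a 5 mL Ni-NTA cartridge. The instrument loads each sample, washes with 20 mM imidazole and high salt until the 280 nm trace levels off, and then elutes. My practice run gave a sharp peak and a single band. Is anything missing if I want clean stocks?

Scan that practice fraction from 350 to 500 nm. Pichia products can carry yellow pigment that stays attached during your washes, so neither a level trace nor a single band excludes it. If you find a hump around 400 nm, program two more blocks before elution: 100 mL (20 column volumes) of buffer with 1% lauryldimethylamine N-oxide (LDAO), then 150 mL (30 volumes) of plain buffer. Don't swap in Triton X-100, which leaves the color behind. Recovery should hold, but few nanobodies have been checked, so verify spectrum, yield and binding before automating.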